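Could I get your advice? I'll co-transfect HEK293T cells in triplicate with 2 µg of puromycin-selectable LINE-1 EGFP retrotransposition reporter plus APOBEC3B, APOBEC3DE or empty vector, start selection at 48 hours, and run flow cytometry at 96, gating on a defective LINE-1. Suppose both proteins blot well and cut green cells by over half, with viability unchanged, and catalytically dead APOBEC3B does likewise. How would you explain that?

A cell turns green only after the reporter RNA is spliced, reverse-transcribed, integrated and expressed, so I need to ask which of those steps could be affected.

Could the APOBECs simply suppress EGFP or its promoter? The defective LINE-1 sets the background but cannot test that. The obvious route would be deamination of the reporter DNA, yet catalytically dead APOBEC3B works just as well. What remains is an editing-independent suppression strong enough to push more than half the positive cells below the gate. EGFP-positive cells are usually well above background, so that would take substantial dimming, and I have no particular reason to expect it from these proteins. A constitutive EGFP plasmid with the same promoter would check this cheaply, but I consider it unlikely.

Could I be seeing toxicity or poorer reporter delivery? Viability is unchanged, the empty vector balances the DNA, and puromycin enriches for cells carrying the reporter. Modest differences could remain, but they are unlikely to halve the green fraction.

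My explanation is that both proteins restrict LINE-1 retrotransposition, and that APOBEC3B does not need its deaminase activity to do so. Most plausibly it binds LINE-1 RNA or the ribonucleoprotein particle and hinders its trafficking or reverse transcription, although this assay does not identify the step. APOBEC3DE may act similarly, but I would need its own catalytic mutant before calling its effect deamination-independent.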